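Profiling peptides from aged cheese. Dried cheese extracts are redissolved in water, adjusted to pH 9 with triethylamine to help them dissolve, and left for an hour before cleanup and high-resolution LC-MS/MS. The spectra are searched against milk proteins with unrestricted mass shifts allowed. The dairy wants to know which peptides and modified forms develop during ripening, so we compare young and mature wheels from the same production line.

The usual approach credits every modification to ripening, but even fresh triethylamine can supply acetaldehyde that adds 26.016 Da to N-termini.

1. Pretreat the base with 7–9 mol% n-propylamine for 20 minutes at room temperature before it meets the extract, to trap the aldehyde.
2. Search for the N-terminal shift in portions given no triethylamine, untreated base and pretreated base. Yields with dilute amine are unknown and may be small, so measure them.
3. Exclude adducts found only with untreated base, since your preparation made them. Those present without triethylamine may come from the cheese.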